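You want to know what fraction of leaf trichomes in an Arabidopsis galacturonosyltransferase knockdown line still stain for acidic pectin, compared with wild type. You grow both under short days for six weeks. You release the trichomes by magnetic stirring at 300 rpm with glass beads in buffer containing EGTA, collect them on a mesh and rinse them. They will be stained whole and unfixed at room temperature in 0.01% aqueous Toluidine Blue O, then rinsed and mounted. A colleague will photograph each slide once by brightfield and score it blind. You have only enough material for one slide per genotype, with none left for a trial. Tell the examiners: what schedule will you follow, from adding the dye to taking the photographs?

With one slide per genotype and one photograph of each, any difference in handling will look like a difference in pectin. The usual schedule would be a few minutes in dye, a quick rinse and prompt photography, with both samples timed identically.

If that gave a misleading answer, I would first suspect that the dye had not reached the wall. These trichomes are whole and unfixed, and their cuticle resists aqueous dye. A brief exposure could therefore count which cells were scratched or broken rather than which contain acidic pectin. Bead stirring and the open bases should provide entry routes, but I expect uneven access, and the dye is dilute. That risk justifies a longer incubation.

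Overstaining is the opposite danger, since a wall with reduced pectin might eventually look positive. However, the question is what fraction still stains, so a false negative from poor penetration matters directly, and rinsing should remove much of the loosely held dye. EGTA may extract some pectin, but timing cannot repair that, and residual chelator should already have been washed away.

After rinsing, bound dye can gradually leach into the mountant, while drying changes its colour. Neither should matter much within minutes in water, so I see no need for fixation or permanent mounting. Dehydration would itself weaken the purple colour being scored.

I will stain each sample for thirty minutes with gentle agitation, starting them ten minutes apart. Each then gets three one-minute water rinses, is mounted in water under a coded label by minute thirty-five, and is photographed at minute thirty-seven with identical, preset illumination and exposure. My one check is to start wild type first and inspect it in its dish at twenty-five minutes. If its branches remain pale, both incubations become sixty minutes, with the later intervals unchanged. I am confident in the matched timing, but only moderately sure of the staining duration, which is a reasoned estimate.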